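Glance at the first meiotic division in an Arabidopsis double mutant, and you might declare its DNA breaks repaired. Yet chromosomes that look whole can fragment in the second division, probably because their partner copies had been holding the pieces together.

Likewise, bacteria with damaging edits in essential genes can still be detected after recovery, only to vanish with further growth. Spare enzyme capacity probably postpones the harm. Both are being declared successes before their hardest test.

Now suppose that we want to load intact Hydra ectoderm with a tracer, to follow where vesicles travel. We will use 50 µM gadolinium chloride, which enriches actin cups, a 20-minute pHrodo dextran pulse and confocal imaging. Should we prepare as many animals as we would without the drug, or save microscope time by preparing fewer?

The saving rests on something unfinished, and counting the unfinished credits everything that will fail later. Our cup is the whole-looking chromosome or the lingering bacterium: it must still close around cargo. Counting cups could therefore leave us short of vesicles to follow. Unlike those cases, though, we have no assurance that waiting longer settles anything.

Under these conditions, gadolinium markedly increases cups with no detectable increase in filled vesicles. The reason is unresolved, and the limited evidence allows a modest change. So prepare the full number, dividing your vesicle target by the untreated yield per animal. Reduce it only if a parallel dextran pilot shows more vesicles after washing.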